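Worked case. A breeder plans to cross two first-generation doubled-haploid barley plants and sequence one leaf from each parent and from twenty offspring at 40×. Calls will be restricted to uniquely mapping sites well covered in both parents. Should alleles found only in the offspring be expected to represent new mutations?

Barley's repeats invite mapping errors, but the restriction to unique sites addresses that concern.

The design does let one tissue represent each parent, which misleads when that tissue has lost an allele that was transmitted. In human trios, a deletion in a dominant blood clone can make hundreds of inherited variants look new, so extreme counts must be checked for clustering where a parent has lost heterozygosity.

For this to happen, the parent must begin with two different alleles, so that one can vanish while the other supplies convincing reads. A doubled haploid begins with two identical copies. Losing either leaves the same sequence visible, and losing both fails the coverage requirement. Well-supported calls should therefore represent mutations arising since the parents' genomes were doubled. Apply the ordinary quality filters and count them, without screening for lost heterozygosity.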